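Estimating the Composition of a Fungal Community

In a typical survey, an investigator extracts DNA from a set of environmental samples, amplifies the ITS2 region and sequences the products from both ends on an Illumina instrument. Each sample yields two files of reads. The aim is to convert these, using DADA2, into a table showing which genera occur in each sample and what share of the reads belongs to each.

Because ITS2 varies in length, its reads are normally spared fixed-length truncation and reach the filter with their tails intact. This matters because quality can collapse mid-read in particular taxa, near base 125 of the forward read in Trichoderma, for example. The default truncQ=2 removes almost none of the damage. Affected pairs fail filtering or merging, so a dominant genus may vanish while the rest are inflated. Relaxing maxEE is unlikely to help, since the faulty tails still obstruct merging.

The remedy is to cut each read where its own quality fails. First remove primers and read-through, and examine both quality profiles for every sample. Abrupt drops or widening quartiles in only some samples are suggestive, although rare taxa may leave no trace.

Next comes the decisive operation. Before any filtering, pass all samples through Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20, which cuts where the mean quality of five consecutive bases first falls below 20. Take the intact pairs into filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn error rates from its output, denoise and merge. Divide merged by raw pairs for each sample and investigate unusually low values.

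To measure the effect, repeat the analysis without window trimming. Calculate log2(trimmed relative abundance / untrimmed relative abundance) for each genus and sample, listing newly detected genera separately. Compare counts as well, since restoring one genus depresses all other proportions. Then check against cultures and a mock community of expected taxa. Mocks mixed by DNA mass agree only roughly, because genome sizes and ITS copy numbers differ.

Merging requires the two read lengths to total at least the amplicon length plus 12 bases. If long amplicons disappear, trim more gently, concatenate the pairs or use forward reads alone. The cause and prevalence of the collapse remain uncertain, and these settings have not been shown to be optimal.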